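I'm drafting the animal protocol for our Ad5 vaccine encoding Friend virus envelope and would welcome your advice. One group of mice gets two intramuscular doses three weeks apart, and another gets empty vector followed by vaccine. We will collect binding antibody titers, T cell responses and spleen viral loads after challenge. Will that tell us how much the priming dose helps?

You also need buffer followed by vaccine. Subtract that arm's mean log titer from the two-dose arm's to get the prime's benefit.

Empty Ad5 ordinarily curtails or abolishes later antibody and CD8 responses to encoded antigens, exaggerating that benefit. Yet antibodies to Friend virus antigens, like those to fiber-displayed epitopes, can rise instead, so your comparison could understate it. The Friend exception is unexplained, its evidence is thin, and labs differ. Check the direction yourself by testing vector-first minus buffer-first, two-sided, for antibodies, T cells and viral load separately.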